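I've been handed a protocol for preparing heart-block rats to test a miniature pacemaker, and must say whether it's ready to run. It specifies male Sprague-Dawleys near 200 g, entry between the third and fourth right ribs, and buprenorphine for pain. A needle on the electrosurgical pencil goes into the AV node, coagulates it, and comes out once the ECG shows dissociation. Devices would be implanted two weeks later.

I notice that success is declared while a heated tool is still lodged in tissue. Coagulation can fasten the two together, so the worst damage may come afterwards, when they are separated. Our ECG could look perfect just before the needle tears the myocardium, and we'd have a log full of successes with few rats left to receive a device.

I'll send this back for revision. Live needles can stick and cause fatal hemorrhage, and a thicker one improves immediate block without curing the bleeding. Durable block can be had with no puncture at all. The new step will call for a smooth, blunt wire, 0.8 mm across, resting on the muscle between the aorta and the fat pad under the right auricle, at 25 W for 3 seconds in coagulation mode. I'll warn against substituting a 2 mm tip, which usually hits the aorta and kills the animal. Since reports conflict and some groups manage with needles, we'll check the revision on a few rats, judging it by the share of all those operated on that reach implantation day in block.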